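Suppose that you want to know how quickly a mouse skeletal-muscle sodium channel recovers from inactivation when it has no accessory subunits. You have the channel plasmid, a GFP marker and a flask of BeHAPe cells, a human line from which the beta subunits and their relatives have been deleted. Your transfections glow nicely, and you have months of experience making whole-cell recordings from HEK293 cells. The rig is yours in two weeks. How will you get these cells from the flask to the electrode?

Start today, because you need conditioned medium. Grow BeHAPe cells to confluence, leave them another week, and filter their medium at 0.22 µm. Your HEK293 habits, fresh medium and vigorous pipetting, make this line bleb, and blebbed membranes may never seal. So, the day before recording, lift the cells with Versene, wash and resuspend them in conditioned medium, and pass them through 10 µm mesh, barely pipetting. Plate sparsely in that same medium. Finish each dish within about 30 minutes in bath solution. Expect only partial relief, and inspect each membrane before patching.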